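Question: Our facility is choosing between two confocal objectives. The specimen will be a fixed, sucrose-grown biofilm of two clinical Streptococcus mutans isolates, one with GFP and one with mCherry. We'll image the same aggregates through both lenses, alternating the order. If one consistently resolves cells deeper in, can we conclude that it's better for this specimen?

Best answer: One tag per strain means that anything the tag does is indistinguishable from the strain's own habits. That could well occur here, since an mCherry construct can aggregate one clinical isolate without affecting another, by an unknown route. Anyone comparing the isolates' architecture would need to image each with both reporters first, even if biomass matched.

To bias a comparison, however, the effect has to differ between the things compared. Yours are lenses, and both look at identical fixed aggregates. Whatever made those clumps, each lens faces the same task.

So yes, you can. Use the strains as planned, compare resolution at matched depths within each channel, and choose the objective that resolves cells further in.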